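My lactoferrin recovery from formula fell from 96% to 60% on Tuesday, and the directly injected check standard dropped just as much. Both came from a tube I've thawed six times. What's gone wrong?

Most likely the stock in that tube has lost about a third of its soluble lactoferrin. The check standard never goes through extraction or cleanup, so an equal drop in both points to something they share. Repeated freezing and thawing can aggregate the protein, and dilute solutions also lose it to the tube wall.

It's also possible that the tube wasn't fully thawed and mixed. Protein concentrates unevenly during freezing, so drawing from the top can give a weak portion. A wrong dilution or pipette setting would do the same if it was common to both. Less likely, the HPLC is giving a low response to everything, usually because of air in the injector or a short injection.

To tell these apart, inject a fresh standard alongside a new dilution from the old tube, fully thawed and gently inverted. Use a never-thawed aliquot or, better, newly weighed powder, and compare raw areas with those from before Tuesday. If only the old tube is low, discard it. If both are normal, reinject Tuesday's vial if you still have it: a low area suggests mixing or dilution, while a normal one suggests a passing injection fault. If both are low, purge the injector, look for leaks, and check the injection volume, wavelength and integration. Should that fail, remake the mobile phases and replace the guard column.

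Freeze the replacement stock in single-use aliquots at 1 mg/mL or more in low-binding tubes, ideally at minus 80 °C. Avoid vortexing, and make working dilutions on the day. Prepare the check standard from a separate weighing so that one bad tube can't affect both controls.

Hold Tuesday's results until you've repeated the spike with fresh stock. They may be sound if the calibration came from an independent, good stock. If that tube also supplied any calibrators, those runs could read high, so review them back to the last independent check.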